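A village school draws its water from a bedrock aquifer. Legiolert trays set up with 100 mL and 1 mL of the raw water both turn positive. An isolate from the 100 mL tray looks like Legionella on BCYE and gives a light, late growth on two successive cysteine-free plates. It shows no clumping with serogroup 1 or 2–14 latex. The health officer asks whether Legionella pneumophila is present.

Question 1. What should the officer be told today, and why?

Answer. The result is "presumptive L. pneumophila, identification pending." Some environmental members of the species grow poorly but repeatedly without cysteine and are also latex-negative, so applying the conventional criteria could dismiss a true positive twice over. These strains are little documented, and the pattern itself is not proof.

Question 2. How is the identity settled?

Answer. Pellet 1 mL of well fluid (13,000 × g, two minutes), resuspend it in 200 µL of water, and heat it (95°C, ten minutes). Test 1 µL in a 10 µL mip qPCR. Duplicate MALDI-MS also serves, provided at least one score exceeds 2.00. Identification by either confirms the species, with the atypical reactions noted.

Question 3. If that well fails to confirm, is the sample a false positive?

Answer. That conclusion would be premature. Test the remaining positive wells, including the 1 mL tray, because competitors may obscure the target in larger volumes. Only failure there too justifies it, preferably with a cross-reacting species identified.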